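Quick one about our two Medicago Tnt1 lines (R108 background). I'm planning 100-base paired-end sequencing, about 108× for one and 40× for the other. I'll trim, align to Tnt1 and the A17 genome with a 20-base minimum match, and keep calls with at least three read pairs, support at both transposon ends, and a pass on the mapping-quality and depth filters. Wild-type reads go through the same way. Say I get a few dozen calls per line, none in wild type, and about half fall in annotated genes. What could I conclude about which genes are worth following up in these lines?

You could treat the genes with insertions as a sound candidate list, roughly 10 to 25 per line. Start with coding exon hits, especially early ones in genes whose function or expression fits your interests, and rank intron and UTR hits lower.

Mapping R108 reads to A17 does raise the possibility of misalignment, but a false call would need several well-mapped pairs, with both transposon ends pointing to the same locus. Stray 20-base matches will rarely manage that, and the empty wild-type result argues against background artefacts. The genotypes are also similar enough in genes for most flanks to map correctly. Divergent or repetitive regions will mainly cost you calls, so an unlisted gene could still be hit. Your 40× line still has about 20× on a heterozygous insertion, which is adequate.

Finding half the calls in genes fits Tnt1's preference for them. For your favourites, use junction and flanking PCR to establish the genotypes, then test co-segregation with any phenotype to learn which insertion is responsible.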